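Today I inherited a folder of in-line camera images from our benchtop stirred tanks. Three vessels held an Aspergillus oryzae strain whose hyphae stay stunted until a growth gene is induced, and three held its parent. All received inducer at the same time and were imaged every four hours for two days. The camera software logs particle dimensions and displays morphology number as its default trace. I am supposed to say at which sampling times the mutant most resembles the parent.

Each point on that trace starts as a silhouette, which the software reduces to a few ratios. Solidity is area over convex hull area, and the displayed score comes out near (solidity/aspect ratio)^1.5. Evenly stunted hyphae cast a smooth silhouette. If induction revives them in clumps, gaps open between the protrusions and solidity sinks, even while the pellet loses its elongation. I could be looking at a horizontal trace throughout a real recovery.

So I need individual time courses for diameter, area, aspect ratio and solidity. I also need pellet area as a percentage of all fungal area, with size cutoffs checked by eye and mats removed. At each time I will subtract the parent's values, using vessels for the intervals. My ordering will rest on diameter, aspect ratio and pelleted percentage, with disagreements stated.

Wherever solidity heads the wrong way, I will pull up the frames and distinguish fresh hyphae from impeller damage or blurred outlines. Support for the clump explanation is only visual and comes from shake flasks, so our own pictures must settle it.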